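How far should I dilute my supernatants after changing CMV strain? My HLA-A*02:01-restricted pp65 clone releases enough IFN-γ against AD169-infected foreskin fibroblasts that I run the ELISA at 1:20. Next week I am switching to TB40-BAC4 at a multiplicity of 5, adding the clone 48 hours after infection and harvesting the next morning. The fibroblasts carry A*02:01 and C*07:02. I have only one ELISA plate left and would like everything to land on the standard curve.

Most people would allow for a somewhat weaker response and try 1:5. Run the TB40-BAC4 supernatants undiluted instead, because they may be at background. Save dilutions for your positive controls.

AD169 delivers unusually abundant pp65, which probably gets presented before evasion takes hold. TB40-BAC4 lacks US2, US3 and US6, but with less pp65 available, its US11 appears sufficient to hide this epitope at 48 hours. IFN-γ pretreatment may not rescue it.

Include uninfected, peptide-loaded and AD169-infected wells of the same fibroblasts, and calculate (infected − uninfected) / (peptide-loaded − uninfected). Also test an HLA-C*07:02-restricted IE-1 clone, since that allotype largely resists US11. If that clone and your peptide control work, a pp65 value near zero indicates poor presentation. If both clones see only peptide, check infection by IE-1 staining.

The evidence is narrow and labs report mixed results. Clinical-like strains can stimulate pp65 responses, for example from engineered T cells present from infection onward. When you have more plates, vary timing, dose and effectors separately with one stock.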